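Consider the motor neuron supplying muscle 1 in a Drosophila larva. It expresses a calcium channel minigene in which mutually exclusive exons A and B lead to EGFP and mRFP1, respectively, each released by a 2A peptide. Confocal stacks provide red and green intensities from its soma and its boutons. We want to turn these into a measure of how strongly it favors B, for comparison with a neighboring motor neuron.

Each background-subtracted intensity is the local amount of a fluorophore multiplied by how efficiently it is detected there. Neither factor must be uniform across a neuron. In particular, boutons can favor the dominant exon more strongly than the soma, despite sharing its nucleus.

1. Let x be the molar B:A reporter ratio in one compartment, and let k be the detection efficiency of red relative to green there. With B red, the measured red/green is R1 = kx. One measurement cannot separate these two unknowns.

2. Exchange the fluorophores and image with the same settings, excluding aggregates. Assuming the exchange leaves x unchanged, green/red is R2 = x/k.

3. Multiplication eliminates k, giving x = sqrt(R1 × R2). Division eliminates x, giving k = sqrt(R1/R2). Solve separately for somata and boutons, and verify that k is stable across cell types.

4. Define S = log2(bouton x/soma x) and C = log2(bouton k/soma k). S describes a change in reporter proportions, while C describes a change in detection, as pH might cause.

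5. With animals as replicates, calculate D1 = log2(bouton R1/soma R1) and D2 = log2(bouton R2/soma R2). Substitution gives D1 = S + C and D2 = S − C.

6. It follows that S = (D1 + D2)/2 and C = (D1 − D2)/2. A purely exon-linked shift thus keeps its sign after the exchange, and a pure color effect changes sign.

7. If B dominates, predict a positive S. Two identical neurons measured in different compartments would then appear to differ by a factor of 2^S. The neighbor must therefore be measured in the same compartment.

The prediction comes from one gene and does not hold for every reporter, so estimate S yourself and test it two-sided. Light from adjacent somata and background errors in the dim channel need not cancel, which calls for sparser expression and varied background estimates. Finally, x describes fluorophores accumulated over time, so native exon proportions need confirmation from endogenous RNA.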